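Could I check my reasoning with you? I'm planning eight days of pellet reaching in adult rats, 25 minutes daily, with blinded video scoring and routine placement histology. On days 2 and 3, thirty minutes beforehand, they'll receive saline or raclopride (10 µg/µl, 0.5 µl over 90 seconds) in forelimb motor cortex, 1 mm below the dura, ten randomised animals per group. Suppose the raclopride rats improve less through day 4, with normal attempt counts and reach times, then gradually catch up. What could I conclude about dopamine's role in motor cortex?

The first thing to weigh is where the drug goes, since striatal or prefrontal blockade could also slow learning. Half a microlitre should spread roughly a millimetre, with concentration falling steeply beyond that. The striatum lies roughly two millimetres below your tip, across white matter, and medial prefrontal cortex is comparably distant. Even complete absorption would give only about 0.02 mg/kg. Some drug will escape, but substantial striatal blockade should reduce attempts or slow reaching, so a remote explanation is unlikely with good placements.

The solution also differs from saline. Raclopride is roughly 20 to 30 mM here, and the tartrate salt can be acidic, so match the pH. Tissue should quickly buffer this small volume, and dilution over thirty minutes reduces nonspecific drug effects. Injury or silencing sufficient to explain the deficit would probably show in reaching or histology. The cannula, fluid volume, restraint and pellets are shared by both groups, and normal attempt counts argue against lost appetite.

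You could reasonably conclude that dopamine signalling through D2-like receptors in forelimb motor cortex supports early skill acquisition, at a dose that spares gross execution and motivation. Catching up fits learning resuming after a reversible blockade. The result wouldn't distinguish D2 from D3 receptors or address D1 receptors. Giving the same infusion to fully trained rats would be a useful extension to confirm that established reaching accuracy is spared.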